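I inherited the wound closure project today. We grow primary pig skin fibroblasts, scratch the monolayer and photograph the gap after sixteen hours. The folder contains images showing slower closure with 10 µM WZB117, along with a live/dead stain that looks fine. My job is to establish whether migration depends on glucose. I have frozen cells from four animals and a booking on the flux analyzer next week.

I should titrate the drug against respiration and glycolysis in the same wells before interpreting these images. A clean viability stain says little about selectivity. In activated human CD4+ T cells, WZB117 cuts oxygen use at just 1 µM, while a complete glycolytic block takes roughly a hundred times more. If fibroblasts behave similarly, I could blame glucose for a respiratory problem. That evidence comes from brief, serum-free assays, and labs disagree, so I need my own curves.

First, I will record baseline oxygen consumption (OCR) and acidification (ECAR) in flux medium containing glutamine but no glucose.

Next, separate wells will get vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, with an extra group at our 10 µM. I will watch for about 25 minutes. This interval matters most, because there is no glucose import to block yet.

Then I will bring glucose to 1 g/L and finish with 2-deoxyglucose at 4.5 g/L, which should reverse glycolytic acidification. Glucose can itself suppress OCR, so comparisons must use matching time points.

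Each dose gives me two numbers. Inhibition of glycolysis equals 1 − ΔECAR(drug)/ΔECAR(vehicle), using the rise after glucose. Respiration retained equals OCR just before glucose divided by baseline OCR, normalized to that same ratio in vehicle wells.

I will keep a dose only if glycolysis is strongly inhibited while respiration and survival remain within the vehicle spread across animals. It must also hold up for sixteen hours in scratch medium, since serum and glucose may alter potency.

There may well be no such dose. I would then describe the drug as inhibiting both pathways and repeat the scratches with glucose withdrawal and add-back, or with galactose. Any substitute drug gets the same screen. Finally, I will see whether a respiratory inhibitor, adjusted to give an equal OCR loss, also slows closure.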